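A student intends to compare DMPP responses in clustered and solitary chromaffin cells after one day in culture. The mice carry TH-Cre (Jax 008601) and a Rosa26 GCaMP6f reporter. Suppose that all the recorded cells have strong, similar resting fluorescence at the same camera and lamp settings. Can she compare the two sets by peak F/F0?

Question 1. When does this comparison become hard to interpret in such cultures?

It becomes difficult when barely fluorescent cells are mixed with bright ones. TH-Cre labels unevenly, and its dim cells give DMPP ratios seven- to eightfold smaller despite similar timing. A set containing more dim cells would have a lower average, and their indicator level would need checking before anyone blamed calcium. Weak expression is a plausible cause, though it is unproven.

Question 2. Which detail decides the matter for her cells?

Both sets are strongly and similarly fluorescent at rest. Bright TH-Cre cells give full-size responses, comparable to those obtained with Sox10-Cre. Whatever makes other cells dim, there are none here to pull either average down.

Question 3. How should she proceed?

She needs no new cross or saturation experiment for this comparison. She should subtract cell-free background, average the frames before DMPP to obtain F0, and divide each peak by that value. She should then compare clustered and solitary cells as planned, treating independent cultures as her replicates.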